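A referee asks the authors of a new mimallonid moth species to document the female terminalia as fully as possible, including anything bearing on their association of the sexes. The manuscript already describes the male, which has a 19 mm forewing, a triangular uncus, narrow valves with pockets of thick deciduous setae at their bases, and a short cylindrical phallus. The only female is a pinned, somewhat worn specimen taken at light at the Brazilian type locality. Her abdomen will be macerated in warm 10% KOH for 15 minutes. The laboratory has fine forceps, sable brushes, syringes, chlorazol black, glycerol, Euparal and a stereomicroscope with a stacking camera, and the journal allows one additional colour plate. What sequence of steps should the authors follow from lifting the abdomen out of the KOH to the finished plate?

The usual routine is to brush, flush, stain and mount, which assumes that anything loose is dirt. Here the male has thick deciduous setae in valve pockets, and these could be shed onto or into the female during mating. If she carries matching setae, they would support the association far better than shared locality, and routine cleaning could remove them. Her wear makes mating plausible, though neither mating nor transfer is certain.

Would the KOH already have destroyed them? Setae are cuticular and should survive 15 minutes, although they may loosen. Chlorazol black is useful for membranes but could obscure fine dark structures, so it should wait. Euparal preserves well, but mounting flattens the terminalia and fixes the viewing angle, so it comes last.

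I would have the authors lift the abdomen into a clean dish of water and let it rinse without brushing, squeezing or syringing. They should then examine and photograph it uncleaned, especially the ostium, the surrounding folds and whatever shows of the ductus and corpus bursae. Next they should open the pelt laterally, free the terminalia with the bursa intact, and photograph any contents in place before opening it. Any thick, unsocketed setae, including those in the rinse dish, should be kept in glycerol and compared with the male's and with her own vestiture.

Only then should they clean gently, stain lightly, and take ventral, dorsal and lateral stacks in glycerol, before rinsing, dehydrating in alcohol and mounting in Euparal. The plate should show those views with scale bars and, if setae were found, their original position and a comparison with the male's at equal magnification. A match would support the pairing without excluding relatives with similar setae, while absence would not count against it. I am confident in this order, whatever she turns out to carry.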